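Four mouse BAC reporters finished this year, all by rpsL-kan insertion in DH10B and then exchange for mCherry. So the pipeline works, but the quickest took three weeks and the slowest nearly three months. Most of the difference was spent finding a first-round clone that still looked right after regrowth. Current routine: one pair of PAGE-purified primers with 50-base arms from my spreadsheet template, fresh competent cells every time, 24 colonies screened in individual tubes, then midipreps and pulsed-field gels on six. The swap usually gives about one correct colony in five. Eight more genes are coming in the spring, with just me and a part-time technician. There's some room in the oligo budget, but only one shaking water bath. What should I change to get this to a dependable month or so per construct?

I'd build each first round in both cassette orientations. Although rpsL-kan is temporary, at some loci the intermediate may be stable only one way round, possibly because it transcribes into neighboring DNA. That may not explain your delays, so check which way it pointed in the slow constructs.

1. Order two primer pairs per gene, keeping the arms and exchanging the cassette-binding segments.
2. Run two staggered batches of four. Flasks can share the bath, and frozen aliquots of induced cells make repeats quick.
3. Restreak eight colonies per orientation before screening in a PCR plate for both junctions, with primers paired to suit, and loss of the unmodified allele. Mixed clones are another likely reason yours change on regrowth. If mixtures persist, retransform miniprep DNA into fresh DH10B, then restore Red.
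4. Freeze positives immediately. Swap two or three that keep their digest and streptomycin sensitivity after regrowth, with mCherry always in the gene's direction. One correct colony in five is perfectly workable.
5. Midiprep only two final clones for pulsed-field gels and whole-BAC sequencing.

Allow a week each for preparation, targeting, swapping and validation.

If constructs needn't be seamless, you can avoid the intermediate by inserting mCherry with an FRT-flanked kanamycin marker, then applying Flp and confirming kanamycin sensitivity. Reporters usually tolerate the leftover FRT site downstream of the polyA signal. Build one sequence-verified donor, ideally on an R6K backbone, which cannot replicate in DH10B, and pilot it on a finished BAC before spring.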